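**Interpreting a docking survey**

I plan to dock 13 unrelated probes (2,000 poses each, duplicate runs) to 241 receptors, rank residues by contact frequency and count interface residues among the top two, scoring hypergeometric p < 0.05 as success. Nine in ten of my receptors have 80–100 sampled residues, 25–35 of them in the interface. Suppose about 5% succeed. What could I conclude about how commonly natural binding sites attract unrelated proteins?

With only two residues selected, the best possible result is two hits, so check whether that can reach p < 0.05. The most favourable case in your main group has 25 interface residues among 100, giving p = (25/100) × (24/99), or about 0.061. With 35 among 80, it is about 0.19. Nine in ten of your receptors therefore cannot succeed, even if every probe lands on the natural site.

You could conclude almost nothing about how common the attraction is. The 5% is neither evidence that it is rare nor a match to chance. Those roughly 12 successes must all come from the 24 or so receptors outside the main group, and specifically from those whose interfaces make up less than about 22% of sampled residues. That would be at least half of the eligible receptors, although they are an unrepresentative subset.

Rescore the same poses using more residues, such as the top 15, and confirm that significance is attainable for each receptor. Then compare the overall enrichment with random surface patches, since neighbouring residues are not independent draws.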